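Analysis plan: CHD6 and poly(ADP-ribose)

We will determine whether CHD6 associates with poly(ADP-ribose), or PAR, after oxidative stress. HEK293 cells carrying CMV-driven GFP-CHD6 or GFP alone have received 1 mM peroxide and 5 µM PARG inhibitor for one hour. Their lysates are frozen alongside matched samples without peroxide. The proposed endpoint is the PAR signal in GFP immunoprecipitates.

The CMV promoter produces excess CHD6, which strongly suppresses peroxide-induced PAR even with PARG inhibited. An empty immunoprecipitate could therefore reflect missing polymer.

We will first blot total PAR in all lysates. If the fusion preserves induction, the endpoint stands. If induction collapses, we will incubate extracts from unstressed cells with biotin-PAR on streptavidin beads and blot the eluates for GFP. Association will require recovery on PAR beads but not biotin-only beads, with GFP alone on neither. A negative will count only if the known binder GFP-CHD4 is captured.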